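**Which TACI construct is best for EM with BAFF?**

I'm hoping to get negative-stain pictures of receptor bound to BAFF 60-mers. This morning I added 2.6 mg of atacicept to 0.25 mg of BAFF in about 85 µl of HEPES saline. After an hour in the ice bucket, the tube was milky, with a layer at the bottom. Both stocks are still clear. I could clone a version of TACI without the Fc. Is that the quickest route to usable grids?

**Best answer:** Stand that tube on the bench before cloning anything. BAFF–atacicept drops out almost completely on ice but dissolves into intact, coated 60-mers at room temperature, so a new construct is probably unnecessary.

If a warmed portion clears, chill and spin the batch, then take up the pellet in room-temperature buffer. The cold supernatant is mostly surplus receptor. Do gel filtration entirely at room temperature and stain the early peak without ever icing it. Only if warming fails should you try dilution, more receptor or your monomeric construct.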